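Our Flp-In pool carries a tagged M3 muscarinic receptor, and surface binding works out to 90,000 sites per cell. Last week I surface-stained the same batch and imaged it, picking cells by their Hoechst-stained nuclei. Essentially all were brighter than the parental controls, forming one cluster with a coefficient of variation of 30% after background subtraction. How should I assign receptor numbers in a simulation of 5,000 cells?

Use a single narrow lognormal. Broad mixtures are needed when a pool is unmeasured or stains unevenly, because antibiotic selection and a common integration site do not guarantee uniform expression. Your images settle that question: counting by nuclei would have revealed negative cells, and you found one tight positive population.

Set σ² = ln(1 + 0.30²) = 0.086 and μ = ln(90,000) − σ²/2 = 11.36. Draw 5,000 values, confirm that they average about 90,000 with an upper tail resembling your images, and run the simulation.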